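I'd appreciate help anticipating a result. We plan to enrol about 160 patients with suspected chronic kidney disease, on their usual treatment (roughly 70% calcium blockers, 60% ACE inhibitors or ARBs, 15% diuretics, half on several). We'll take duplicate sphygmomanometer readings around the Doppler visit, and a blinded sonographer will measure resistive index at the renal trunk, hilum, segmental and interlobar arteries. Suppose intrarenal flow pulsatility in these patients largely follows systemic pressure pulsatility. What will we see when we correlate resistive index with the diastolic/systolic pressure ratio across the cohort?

I'll begin with the definitions. Resistive index is one minus end-diastolic velocity over peak systolic velocity. If flow pulsatility follows pressure pulsatility, a higher diastolic/systolic pressure ratio means a lower index. Doppler angle largely cancels within the velocity ratio.

What doesn't cancel is that I measure pressure at the arm, while the kidney sees aortic pressure. Pulse amplification varies with age, heart rate and treatment, and the readings aren't simultaneous. But to erase the relationship, those errors would have to rival the spread between patients. I'd expect pressure ratios spanning roughly 0.45 to 0.70, with errors of a few hundredths, so they should only weaken it.

I also wonder about the drugs, which alter renal vascular tone. However, pressure and flow are both measured on the same treatment, so drug effects on systemic pulsatility appear in both. Direct renal effects add scatter, but on your supposition they are secondary.

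I therefore expect a clear negative correlation at all four sites, with a rough coefficient of −0.5 to −0.7. The index itself will probably fall slightly from trunk to interlobar arteries, while the inverse relationship persists at each level.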